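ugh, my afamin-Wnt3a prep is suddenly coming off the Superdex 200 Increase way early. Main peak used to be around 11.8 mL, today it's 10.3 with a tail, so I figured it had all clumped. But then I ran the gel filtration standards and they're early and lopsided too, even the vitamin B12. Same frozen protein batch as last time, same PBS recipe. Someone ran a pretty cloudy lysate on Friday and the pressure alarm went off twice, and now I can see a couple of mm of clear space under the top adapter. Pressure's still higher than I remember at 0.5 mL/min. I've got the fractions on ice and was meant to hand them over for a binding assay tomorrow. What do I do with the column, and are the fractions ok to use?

The column is the problem. Friday's lysate probably clogged the top filter and the overpressure compressed the bed. B12 can't aggregate, so its early, lopsided peak means that today's trace is no evidence of clumping.

- Replace the top filter, then lower the adapter onto the bed without trapping air.
- Clean at about 0.2 mL/min, staying within the pressure limit, with one column volume of 0.5 M NaOH, followed promptly by water and at least two volumes of PBS, until the pH is normal.
- If pressure stays high, check it with the column bypassed, since the inline filter or tubing may be blocked too.
- Rerun the standards, or 100 µL of 2% acetone, and compare peak shape and plate count with earlier values. If peaks remain lopsided, replace the column.

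The fractions are probably usable, but separation was poor and they may contain lysate. Run a gel today, pool the clean fractions containing both afamin and Wnt3a, spin hard for ten minutes and remeasure the concentration. DLS, mass photometry or a small injection on a healthy column will check for aggregates.

If they pass, hand them over with a note about the run. If they don't, or the assay needs accurate affinities, run a fresh aliquot on a borrowed column. Ask for lysates to be spun and filtered in future.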